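When is a second result worth little? Two PCR assays on pet faeces can both find an animal-adapted type of the parasite Giardia and miss an accompanying type that can infect people, probably because both favour the same members of a mixture.

Likewise, two surface markers normally fade as red cell precursors mature. In heme-deficient cultures both can fade in immature cells, possibly through iron overload. Each time, one fault could deceive both tests.

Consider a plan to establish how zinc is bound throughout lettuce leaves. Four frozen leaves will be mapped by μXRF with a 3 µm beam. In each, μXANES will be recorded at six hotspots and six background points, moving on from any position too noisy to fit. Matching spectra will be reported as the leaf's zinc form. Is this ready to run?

The test and its confirmation pass through one filter, so whatever it rejects is absent from both. The two groups of points correspond to the paired assays or markers, and dilute tissue to the overlooked parasite. Forms found at high loading could be credited to the entire leaf.

The plan needs an addition, because background points with usable spectra may be moderately enriched. They can match hotspots even when another ligand dominates overall. Whether this happens in lettuce needs checking.

Record bulk XANES on matched frozen leaves and compare it with the hotspots, keeping standards and energy calibration identical. If bulk measurement is unavailable, report only the measured locations and their relative loading, and call whole-leaf speciation undetermined.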